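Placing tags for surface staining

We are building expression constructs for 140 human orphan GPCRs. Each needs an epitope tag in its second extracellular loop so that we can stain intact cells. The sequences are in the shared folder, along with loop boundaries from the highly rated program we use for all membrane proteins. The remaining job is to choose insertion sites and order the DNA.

All 140 sets of boundaries come from one program applied to one family. Relatives repeat the same errors, so an excellent general predictor can miscount helices in half of them. One missed helix could put your tag inside the cell.

1. Collect curated topologies and prefer them to raw output, checking their evidence because many are themselves predicted.
2. Trim signal peptides, which mimic helices, and constrain the trimmed ends to be non-cytosolic.
3. Test several different algorithms on well-characterized receptors from each large subfamily. This matters most, since benchmark rank, sequence profiles and a familiar fold guarantee little here.
4. For unresolved receptors, take a weighted vote at each residue. Weight predictors by per-protein accuracy (0 to 1) and experimental evidence by about 20, so that measurements prevail.
5. Constrain a topology hidden Markov model with the vote fractions to get a consistent path.
6. Inspect split votes and counts other than seven before ordering. A correct count does not establish exact loop boundaries.

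Labs disagree about which tools fail, so repeat step 3 with our installed versions.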